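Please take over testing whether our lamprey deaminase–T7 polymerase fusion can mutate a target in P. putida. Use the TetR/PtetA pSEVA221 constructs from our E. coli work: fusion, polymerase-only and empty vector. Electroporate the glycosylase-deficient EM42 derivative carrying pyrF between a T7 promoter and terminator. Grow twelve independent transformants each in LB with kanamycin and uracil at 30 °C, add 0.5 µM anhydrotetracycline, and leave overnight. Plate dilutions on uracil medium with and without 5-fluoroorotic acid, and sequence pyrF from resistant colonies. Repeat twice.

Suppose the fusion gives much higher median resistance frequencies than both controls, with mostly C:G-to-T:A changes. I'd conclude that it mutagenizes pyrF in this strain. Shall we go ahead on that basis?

The question is whether anything other than fusion-driven mutation could produce both the higher frequency and that sequence spectrum. A host lacking uracil-DNA glycosylase already accumulates C:G-to-T:A changes, so the spectrum alone would be weak evidence. However, both controls share that background, and the polymerase-only arm covers damage associated with heavy T7 transcription. Neither readily explains a large excess with the fusion.

Selection could mislead if resistance arose outside pyrF, or if a few early mutants took over the cultures. Sequencing addresses the first possibility, and medians across twelve independent transformants blunt the second. Uracil supports pyrF mutants during growth, while plating without 5-fluoroorotic acid corrects for differences in viable counts. Unequal growth could shift the size of the effect, but is unlikely to create a large, repeatable increase with the expected mutations.

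The expression system might behave differently in P. putida than in E. coli. Poor induction would mainly threaten a negative result, though, and you are asking about a positive one. Leaky expression would let mutations accumulate before induction, but the fusion would still have caused them.

The main thing these controls cannot distinguish is deamination guided by T7 polymerase from deamination across the whole chromosome. An expressed deaminase could plausibly do both, and either would yield resistant colonies with transitions in pyrF. That would matter if you claimed promoter dependence or target specificity. Your conclusion is only that the fusion mutagenizes pyrF in this strain, which holds under either mechanism, so a deaminase-only construct or an off-target reporter is not needed to support it.

I would go ahead as planned. If you see the result you describe, I am confident that the risk of your stated conclusion being wrong is low.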